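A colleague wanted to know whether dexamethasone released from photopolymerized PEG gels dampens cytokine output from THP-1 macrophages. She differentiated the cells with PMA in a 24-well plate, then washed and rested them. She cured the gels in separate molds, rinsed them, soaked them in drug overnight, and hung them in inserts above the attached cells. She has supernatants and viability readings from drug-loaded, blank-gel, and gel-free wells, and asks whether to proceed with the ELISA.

Run the ELISA as planned, and keep differentiating on plastic. The order becomes a concern when THP-1 macrophages are detached and enclosed in a gel by radical polymerization, which they can survive poorly. In that case, one embeds monocytes, applies 200 nM PMA for 72 hours, and checks survival, since labs disagree about the effect. Her cells never left their wells, and the gels were cured elsewhere, so they experienced neither detachment nor polymerization. She can compare drug-loaded with blank gels, using her viability readings in the usual way.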